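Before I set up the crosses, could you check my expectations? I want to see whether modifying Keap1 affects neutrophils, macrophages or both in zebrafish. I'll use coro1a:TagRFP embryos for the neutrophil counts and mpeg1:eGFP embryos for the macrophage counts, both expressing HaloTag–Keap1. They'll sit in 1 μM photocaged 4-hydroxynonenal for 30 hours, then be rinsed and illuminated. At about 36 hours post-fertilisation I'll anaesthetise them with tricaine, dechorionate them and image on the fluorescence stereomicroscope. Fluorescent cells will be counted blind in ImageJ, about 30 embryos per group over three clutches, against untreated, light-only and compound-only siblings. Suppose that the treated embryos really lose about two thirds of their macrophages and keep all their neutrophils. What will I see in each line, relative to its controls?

The prediction depends on which cells each promoter labels. At 36 hours, mpeg1 is a reasonable macrophage marker, but coro1a is expressed broadly in leukocytes, including both macrophages and neutrophils. The red count therefore includes the cells being lost.

Macrophages are at least comparable in number to neutrophils at this stage. If they make up roughly 50–70% of coro1a-positive cells, losing two thirds removes about 33–47% of the total. For illustration, 60 macrophages plus 40 neutrophils become 20 plus 40, a 40% fall with every neutrophil intact. Keeping the fall below 10% would require macrophages to be under 15% of labelled cells, which is implausible here. Untreated, light-only and compound-only siblings share the same labelling, so none would reveal the misidentification.

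Fluorescent proteins can also outlast dying cells, making counts soon after illumination lag behind the true loss. Counting only intact cells should keep this effect modest, and it would not remove the overlap.

Relative to controls, the mpeg1:eGFP count should fall to about one third, and the coro1a:TagRFP count to roughly one half to two thirds. Read as planned, this would falsely suggest that neutrophils are depleted too. The crosses should instead use a neutrophil reporter such as lyz:TagRFP or mpx:GFP, which should show no change. Alternatively, in coro1a:TagRFP and mpeg1:eGFP double transgenics, red-only cells should remain roughly constant while double-positive cells fall by two thirds.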